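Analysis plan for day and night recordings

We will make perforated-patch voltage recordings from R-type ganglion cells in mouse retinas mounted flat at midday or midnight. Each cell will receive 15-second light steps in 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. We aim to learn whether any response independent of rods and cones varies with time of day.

These three drugs leave R-cells with partial OFF input, whose sustained hyperpolarization and occasional offset bursts would contaminate our endpoint. We will therefore add 1 μM ACET, a GluK1 antagonist that removes most of it. Because findings vary among laboratories, we will measure voltage before and after the addition, alongside cells kept equally long without ACET. Response amplitude will be the lower voltage envelope during the last five seconds of light minus its baseline value. Only amplitudes obtained in all four drugs will enter the comparison of midday with midnight.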